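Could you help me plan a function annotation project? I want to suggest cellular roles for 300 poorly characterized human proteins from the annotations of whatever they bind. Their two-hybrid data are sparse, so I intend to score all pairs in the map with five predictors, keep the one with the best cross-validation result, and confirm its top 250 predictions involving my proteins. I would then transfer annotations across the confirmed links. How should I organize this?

Count the self-pairs in each predictor's top 250 before you choose a model. A highly ranked predictor can propose almost nothing but homodimers, and many will confirm. An uncharacterized protein that binds itself gives you no annotated partner to learn from, so excellent assay results could leave you with nothing to transfer.

Next, repeat the comparison on links you can use. Strip self-pairs and training pairs from the candidates, strip self-interactions from the held-out positives, and recalculate precision and precision-recall area with newly drawn lists. The original winner may still have good partners further down, but keep it only if it stays ahead.

Look at whether the surviving predictions crowd into hubs or a few families, and compare them with a ranking by the product of the proteins' training interaction counts.

Take your 250 assays from the masked list, with positive and random reference pairs. This is the best first attempt at finding partners, though the yield could be small or large. Record homodimers separately, and transfer annotations only across confirmed links between different proteins.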